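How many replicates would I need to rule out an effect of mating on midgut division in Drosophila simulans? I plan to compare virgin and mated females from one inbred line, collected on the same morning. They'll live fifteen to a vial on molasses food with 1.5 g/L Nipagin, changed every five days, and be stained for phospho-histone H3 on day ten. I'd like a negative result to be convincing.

**Best answer:** Most people would worry about noise from age and genotype, but one morning's collection from an inbred line takes care of that.

Before choosing a number, notice that your treatment also determines what happens inside each container. If something then goes wrong mainly in the control containers, every added replicate repeats the error. You get a narrow interval around the wrong value.

Your mated vials will hold larvae and your virgin vials won't. In D. melanogaster, virgin food can develop microbial slime at your preservative dose, probably because larvae normally keep the surface turned over. Microbial stress stimulates gut stem cells, so the baseline rises and the mating effect can shrink, disappear or reverse. For simulans this is only a suspicion, but it could give you a very persuasive false negative.

Pilot virgins at your intended density, temperature and five-day interval, looking daily for a shiny or mucous film. If it appears, try 3 g/L Nipagin in both groups, with equal solvent, and transfer both every one or two days. The dose comes from practical experience in melanogaster, so confirm that your flies survive and lay normally and that the food stays clean.

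Then estimate the variation between vials under those clean conditions, and use it to calculate how many vials you need for the smallest change you care about. Decide now to exclude slimy vials, and report exclusions by group. Claim no appreciable effect only if the virgins have clean food and few mitoses, and the interval for the mated/virgin ratio excludes that change.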